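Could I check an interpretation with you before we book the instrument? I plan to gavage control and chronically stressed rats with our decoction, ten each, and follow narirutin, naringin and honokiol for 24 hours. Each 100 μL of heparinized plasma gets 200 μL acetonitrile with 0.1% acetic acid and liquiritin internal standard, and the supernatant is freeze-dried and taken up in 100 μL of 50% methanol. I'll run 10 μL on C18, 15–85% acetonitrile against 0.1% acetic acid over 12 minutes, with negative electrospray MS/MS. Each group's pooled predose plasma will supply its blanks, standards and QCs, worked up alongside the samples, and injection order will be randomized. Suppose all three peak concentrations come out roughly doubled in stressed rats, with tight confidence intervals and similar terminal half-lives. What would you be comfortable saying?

Acetonitrile precipitation releases protein-bound compound, so you're measuring bound plus free parent, without its conjugates. It also leaves phospholipids that can suppress electrospray, and stress can change plasma lipids. Could that fake a doubling? It would need the samples to respond differently from their standards. But each group is calibrated in its own plasma, through the same work-up, so a group-wide difference in suppression or recovery is built into its curve. Differences between individual rats would mainly add scatter, and randomized injection keeps drift from favouring either group.

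So I'd be comfortable saying that stressed rats reach roughly twice the peak plasma concentrations of all three compounds after the same oral dose, with no evident change in terminal half-life. I'd calculate the 24-hour curve areas to say whether overall exposure rose as much. Greater absorption or less first-pass metabolism would fit, although oral curves alone can't separate bioavailability from clearance and distribution volume. Go ahead and book the instrument.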